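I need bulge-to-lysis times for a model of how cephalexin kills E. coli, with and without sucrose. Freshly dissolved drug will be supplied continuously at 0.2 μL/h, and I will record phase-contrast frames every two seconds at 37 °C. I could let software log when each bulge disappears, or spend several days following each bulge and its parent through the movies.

The obvious worry is that the drug will run out, but continuous fresh supply settles that.

What concerns me more is using a loosely attached part to report on the whole while liquid moves past. Once dislodged, a part no longer tells me about its original site. Macrophages on the cavity walls of embryonic brains shift during staining, for instance, and then look as though they had always floated.

Here, even gentle flow can detach a bulge, which stops growing and persists. This is probably one reason that perfusion can lengthen rupture times. The software would keep counting regardless of the parent's fate, and my model could make killing too slow.

I will follow both. When a gap opens or a bulge moves independently, I will enter detachment as a competing outcome and record the two fates separately. Bulges that drift out of view will be censored, never called ruptured. I will estimate the sucrose effect against a flow-only run with the same device, rate, drug and switch, rather than borrowing pad values.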